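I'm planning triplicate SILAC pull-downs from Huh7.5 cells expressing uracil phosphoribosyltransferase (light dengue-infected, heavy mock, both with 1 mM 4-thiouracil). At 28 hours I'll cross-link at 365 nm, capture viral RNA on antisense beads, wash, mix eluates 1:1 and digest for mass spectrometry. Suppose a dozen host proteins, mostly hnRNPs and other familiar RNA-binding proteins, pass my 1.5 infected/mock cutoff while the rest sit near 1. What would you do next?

The mock sample has no viral RNA, so its signal is background capture, and most proteins sitting near 1 says that background and mixing are well matched. Could infection simply have made those dozen proteins more abundant, so that more sticks to the beads? They would need to rise by roughly 50% in 28 hours. But hnRNPs are already abundant and long-lived, and many regulate their own levels. Dengue mainly induces ER stress and interferon-response proteins, with the latter blunted in Huh7.5 cells, so an abundance effect should give you a list led by things like BiP. RNA-binding proteins are what you'd expect from 4-thiouracil cross-linking, which requires direct contact with RNA, followed by sequence-specific capture. Abundance is an unlikely explanation here.

I'd take the proteins that pass consistently across the triplicates as candidate dengue RNA binders and move to validation. Immunoprecipitate the strongest few from infected cells and measure viral RNA by RT-qPCR against an IgG control, then knock down the confirmed ones to see whether infection depends on them.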